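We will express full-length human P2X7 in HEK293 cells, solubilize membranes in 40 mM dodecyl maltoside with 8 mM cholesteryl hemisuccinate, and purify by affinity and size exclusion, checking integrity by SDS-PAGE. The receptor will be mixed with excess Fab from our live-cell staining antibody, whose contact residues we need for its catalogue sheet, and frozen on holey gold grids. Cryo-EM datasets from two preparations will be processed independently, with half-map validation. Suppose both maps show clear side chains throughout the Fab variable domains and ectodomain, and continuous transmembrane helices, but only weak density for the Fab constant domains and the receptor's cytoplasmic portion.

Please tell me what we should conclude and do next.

The weak regions lie a long way from the surface you need to describe. An antibody that stains intact live cells should bind the ectodomain, and its contacts span about 4 Å. The Fab constant domains begin some 35 to 40 Å from that interface, beyond a flexible elbow, while the cytoplasmic portion is at least a membrane's thickness away. Mobility is the likeliest explanation for both, and neither needs to be modelled to identify contacts. Substantial loss of the cytoplasmic tail, which exceeds 20 kDa, would be evident on your gel.

The detergent is also unlikely to mislead. Those concentrations correspond to about 2% dodecyl maltoside and 0.4% cholesteryl hemisuccinate, an ordinary extraction mixture. It might loosen the lipid-anchored cytoplasmic region, so the weak density should not be taken as proof of disorder in cells. However, continuous transmembrane helices and a well-resolved ectodomain argue strongly against damage where the Fab binds. It is improbable that an antibody recognizing the native receptor would adopt a different, equally well-ordered site after purification.

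Preferred orientation, overfitting or averaging of occupied and empty sites could each blur an interface. Clear side chains on both partners, in two independently processed preparations with half-map validation, leave little room for any of these to matter here. Individual residues near the distance cutoff may still differ between models, since coordinates will be uncertain by a few tenths of an ångström. Mutagenesis would show which contacts contribute most to affinity, but the sheet makes no such claim.

The maps would therefore support a confident assignment of the structural epitope. Refine the variable domains and resolved receptor against each map, leave the weak regions unbuilt, and list the receptor residues within 4 Å of the Fab in both models. These can go straight onto the catalogue sheet as contact residues determined by cryo-EM.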